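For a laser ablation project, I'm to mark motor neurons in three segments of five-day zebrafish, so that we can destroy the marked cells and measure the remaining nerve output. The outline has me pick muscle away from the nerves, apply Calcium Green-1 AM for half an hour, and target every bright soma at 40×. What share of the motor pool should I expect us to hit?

The targets will be chosen by a tracer, and I would be operating right on its likely supply lines. Cells whose connection to a source is broken may stay dark, and then escape whatever is done to the visible ones.

Since this dye probably arrives through motor axons, picking around the nerves could hide part of the pool, and the short bath may hide more. I'd suspect reduced coverage, though I can't give a fraction. Cut axons would also weaken the nerve output before we ever fired the laser.

I only have an estimate for the gentler preparation, which needs no nerve exposure. I'll anesthetize in 0.02% tricaine, peel the skin from each side, and leave the untouched muscle in 50 µg/mL dye for sixty minutes, covered, before washing. That should mark a little over 80% of the local pool, with about 5% of marked cells being something else and few sensory neurons. These are rough figures from a proxy dye, so I'll plan for a partial ablation, with about one motor neuron in six left unmarked.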